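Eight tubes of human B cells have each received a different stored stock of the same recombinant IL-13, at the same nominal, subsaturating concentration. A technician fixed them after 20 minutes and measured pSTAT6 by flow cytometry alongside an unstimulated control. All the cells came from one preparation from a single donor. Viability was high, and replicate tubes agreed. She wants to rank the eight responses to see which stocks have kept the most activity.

**1. How do these signals arise, and when can they give a false order?**

IL-13 engages its receptor, associated kinases phosphorylate STAT6, and an antibody reports the amount in each cell. Trouble can arise when that signal is used to compare function across people. Donors differ in a truncated IL-13Rα1 isoform that allows phosphorylation but restrains later gene expression. Such comparisons call for next-day CD23 induction over a parallel untreated culture.

**2. Could that mechanism reorder these eight tubes?**

It could not, because they contain the same cell preparation from one person. Every stock meets the same mixture of full-length and truncated receptors. What changes between tubes is the amount of active cytokine, and below saturation more active cytokine gives more pSTAT6.

**3. How should the technician finish the analysis?**

She should use the phosphorylation data as planned. For each tube, she subtracts the unstimulated median pSTAT6 fluorescence from the stimulated median, then averages the replicates and sorts the stocks from highest to lowest. Stocks that differ by no more than replicate scatter count as tied. An overnight CD23 assay is unnecessary for this decision.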